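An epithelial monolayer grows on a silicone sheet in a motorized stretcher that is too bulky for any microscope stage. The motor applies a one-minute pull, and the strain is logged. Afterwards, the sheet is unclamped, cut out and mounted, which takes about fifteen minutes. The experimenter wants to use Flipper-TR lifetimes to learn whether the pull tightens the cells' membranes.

Write the lifetime as τ(d) = τ0 + Δ·r(d), where τ0 is baseline, Δ is the response, and r falls from one toward zero with delay d. Mounting live cells lets r collapse. Paraformaldehyde can preserve some fraction f of what remains, so fixed stretched cells exceed identically fixed resting cells by f·Δ·r(d), with d now ending at fixation. Therefore, stain alive and add 4% paraformaldehyde during the pull, fixing for 15 minutes. Because f is unknown and evidence is sparse, report relative changes only, and confirm that identically fixed, osmotically swollen cells read above isotonic ones.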